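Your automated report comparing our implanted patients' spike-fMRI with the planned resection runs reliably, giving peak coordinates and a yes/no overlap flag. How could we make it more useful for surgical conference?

I'd replace the yes/no flag with a one-page picture and a distance. Show the activation, planned resection and electrode contacts on the patient's T1 in three planes, and give the millimetres from peak to resection edge, since a 2 mm miss and a 40 mm miss currently look the same.

Open with a sentence that can be read aloud, such as "The strongest response is in the left anterior insula, 8 mm outside the planned resection." Then name the nearest contacts and say whether they were involved at seizure onset. Flag peaks with no contact within about 10 mm, because unsampled cortex may change the discussion.

Report each discharge type separately, with its event count, peak z and the runner-up cluster's strength and location. Add a simple confidence grade that accounts for peak dominance and motion, and shade electrode dropout so that nobody mistakes missing signal for quiet cortex.

When the plan spares a dominant peak, warn of poor outcome only if it misses every significant cluster. If it takes a weaker cluster or part of the main one, print "indeterminate", since dropout can fragment or demote the important activation. This may not hold at every centre, so check it against your past outcomes. Note too that removing the peak does not guarantee seizure freedom.

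If your surgeons revise plans during the meeting, a DICOM overlay for their planning station will serve better than fixed slices. Near eloquent cortex, add the language or motor maps and tracts.

Before automating the layout, try it on five past cases with a surgeon and an epileptologist. Print the resection plan's date on it too, as distances go stale when plans change.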